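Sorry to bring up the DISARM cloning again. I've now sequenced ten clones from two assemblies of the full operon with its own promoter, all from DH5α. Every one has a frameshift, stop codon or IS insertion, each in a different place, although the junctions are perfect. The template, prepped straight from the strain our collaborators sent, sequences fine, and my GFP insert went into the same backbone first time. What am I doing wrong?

Your technique is probably fine. Different inactivating mutations with perfect junctions suggest that the intact operon is toxic in DH5α, so only broken copies survive. I'd transform the assembly directly into your collaborators' strain, which already keeps it intact, and keep your stocks there.

- Hosts can differ in tolerance. DH5α retains McrA, McrBC and Mrr, which can attack DNA modified by foreign methylases. DH10B lacks all three, but may still select for broken copies.
- Excess expression may also matter, especially if your backbone has a higher copy number than theirs. Move to pSC101 or a single-copy BAC, or use pBAD repressed with 0.2% glucose.

To distinguish these, transform the collaborators' plasmid into DH5α and a plasmid-free stock of their strain. If only DH5α struggles, blame the host, and if both maintain it intact, suspect your backbone.

Use a low-copy vector at 30 °C for the repeat, picking small colonies for whole-plasmid sequencing. Failing that, use their backbone too, or establish the methylase first on a compatible plasmid.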